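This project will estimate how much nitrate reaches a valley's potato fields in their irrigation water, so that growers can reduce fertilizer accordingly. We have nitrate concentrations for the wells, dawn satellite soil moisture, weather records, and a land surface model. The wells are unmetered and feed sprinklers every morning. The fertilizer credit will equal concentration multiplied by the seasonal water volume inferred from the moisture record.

Fit water volumes with the growers' morning hours imposed on the model before calculating any credit. Continuous application can leave simulated soil systematically drier, and each missing 0.01 cm³/cm³ can raise inferred volume by 20% or more. The nitrate credit could thus be about 50% too generous, even with excellent weekly correlation.

Where hours are uncertain, we will refit across plausible schedules and report the range of credits. Because labs disagree about this effect, the analyst must first retrieve a known synthetic volume under morning and continuous schedules and compare seasonal bias.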